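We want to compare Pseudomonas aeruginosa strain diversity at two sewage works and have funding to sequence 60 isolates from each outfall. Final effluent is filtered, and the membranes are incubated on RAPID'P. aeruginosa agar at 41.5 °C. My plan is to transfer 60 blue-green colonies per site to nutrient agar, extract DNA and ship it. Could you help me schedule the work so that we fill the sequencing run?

Change the picking first, or much of your budget will go on other species. Effluent colonies that are only blue or green are usually something else, and most real P. aeruginosa have a brown tinge. Nutrient agar would also carry forward bacteria that tolerate the selective medium only when sitting on a filter.

On day one, filter enough portions to give several membranes with 10–80 colonies.

On day two, pick about 90 colonies per site across blue, green, brown and mixed shades, without favouring any. Roughly two thirds should be P. aeruginosa, hence 1.5 picks per isolate wanted. Streak them straight onto RAPID'P. aeruginosa agar, eight per plate, for 21 ± 3 hours at 41.5 °C.

On day three, keep those regrowing in a target colour. Losing about a quarter is normal and costs you hardly any true isolates. Around one survivor in ten will still be another organism, so purify and identify by MALDI-TOF before extracting DNA.

These yields rest on little evidence, so leave time for a top-up batch.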